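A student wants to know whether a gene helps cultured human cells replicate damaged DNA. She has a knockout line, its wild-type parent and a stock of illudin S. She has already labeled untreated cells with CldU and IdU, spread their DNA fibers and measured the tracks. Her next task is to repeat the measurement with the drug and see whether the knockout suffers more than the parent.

**1. How does illudin S come to shorten a track?**

Track length records how far a fork moves during a pulse, so tracks shorten when forks meet lesions they cannot readily pass. Illudin S must be reduced in the cell before it alkylates DNA, and its effect on replication develops for hours after washout. IdU added straight after treatment samples forks too early and can make a defective knockout look normal.

**2. What schedule should she follow?**

She should label with 25 µM CldU for 30 minutes without drug, wash, and treat with 50 ng/ml illudin S for one hour. The step that matters most comes next: she washes and waits three hours in medium containing neither drug nor label. She then adds 250 µM IdU for 30 minutes, washes with cold PBS and harvests.

Forks can travel, terminate or start during the four unlabeled hours, so she should neither require touching colors nor assume that neighboring tracks share a fork. Giving the effect time to develop is worth that loss. She compares the two length distributions within each condition and, because the pulses are equal, summarizes them as median IdU length divided by median CldU length.

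**3. How can she tell whether to trust the result?**

Each genotype needs a vehicle control with the same gap, and those ratios should be near one. Treated wild type may also stay near one, so she needs a tolerance-deficient control, such as PCNA-K164R or polymerase κ depletion, to confirm drug activity.

Three hours is a working interval with limited support, and slow adduct formation is inferred rather than measured. In her own line, she should pilot zero, one and three hours and take the shortest gap that clearly separates the deficient control from wild type. BrdU pulses read by flow cytometry give an independent check. Waits approaching six hours risk mixing fork slowing with collapse.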